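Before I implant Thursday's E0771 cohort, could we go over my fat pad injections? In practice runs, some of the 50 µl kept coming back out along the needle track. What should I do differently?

Backflow usually means the needle is too shallow or coming out too soon. Under isoflurane, lift the fourth fat pad, enter a few millimeters from the nipple with a 29 or 30 gauge insulin syringe, and advance about 5 mm, bevel up. Release your grip, inject over 5 to 10 seconds, wait another 10, and rotate the needle as you withdraw. Avoid pressing the site.

If it still leaks, put the same cell number in 25 to 30 µl. Ice-cold 50% Matrigel also helps because it gels as it warms, though it can alter growth relative to earlier cohorts.

Before Thursday, try dye in a fresh cadaver and check that it sits inside the pad. If you keep missing, expose the pad through a small incision, provided your protocol covers it.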